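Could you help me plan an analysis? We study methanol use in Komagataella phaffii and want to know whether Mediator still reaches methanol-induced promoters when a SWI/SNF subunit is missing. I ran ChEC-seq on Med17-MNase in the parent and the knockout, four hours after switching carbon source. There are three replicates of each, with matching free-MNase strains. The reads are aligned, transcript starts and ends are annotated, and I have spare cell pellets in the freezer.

Start with those pellets, because the main decision is whether free MNase is a fair denominator. Blot it and Med17-MNase in both backgrounds, and overlay the depth-scaled control tracks. Losing a remodeler could change the control's expression or its access to DNA. A twofold rise in control signal alone would cost you one log2 unit of apparent enrichment with no Mediator lost.

If the blots or tracks differ, use transcription end sites as the reference. They undergo the same digestion as promoters in the same sample. First make sure that in Komagataella they are nucleosome-depleted, lack Med17 peaks, and are not selectively opened or closed by the knockout, since the plan fails otherwise.

1. Fix your gene sets now, including the methanol-induced genes.
2. For every gene, add up signal over the 500 bp upstream of its transcription start, minding strand. Call this U.
3. Add up the 500 bp centered on its transcription end in that library. Call this T.
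4. Convert both to counts per million and average the replicates that agree. Set a minimum T where replicate ratios become erratic.
5. Compute E = log2(U/T) per strain, then D = E(knockout) − E(parent).
6. Compute E for free MNase and plot it next to Med17. Keep it out of the Med17 calculation entirely.
7. Compare E between genotypes within each set by Wilcoxon rank-sum test.
8. Rerun without end windows that overlap a neighbor's bound upstream region.

You want low, comparable control scores and a parental Med17 score clearly above them. Negative D then suggests reduced enrichment, unless the control has fallen just as far. If the knockout contains less fusion protein, a decrease remains ambiguous.

These scores are not absolute occupancy, and they can miss modest changes or the loss of a weak cutter. The evidence behind them is slim and covers only gene sets, so back up your main conclusion with ChIP or with rapid depletion that preserves fusion levels.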